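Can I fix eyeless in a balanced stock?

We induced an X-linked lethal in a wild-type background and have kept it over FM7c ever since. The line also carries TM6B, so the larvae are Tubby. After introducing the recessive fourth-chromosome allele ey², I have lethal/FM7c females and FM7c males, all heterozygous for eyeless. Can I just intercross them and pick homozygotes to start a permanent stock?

Intercrossing and selecting homozygotes is the standard route, and it fails when the X balancer is FM7-A, Tb¹. That balancer is an X;4 translocation whose males need an unmarked fourth bearing the X tip and rDNA, which prevents fixing another fourth and can distort ratios. Your balancer is FM7c, however, and your Tubby comes from TM6B on chromosome three, so go ahead. Expect about a quarter of each surviving X class to be homozygous. Choose clearly eyeless males and lethal/FM7c virgins, comparing them with Bar siblings, and confirm that they breed true.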